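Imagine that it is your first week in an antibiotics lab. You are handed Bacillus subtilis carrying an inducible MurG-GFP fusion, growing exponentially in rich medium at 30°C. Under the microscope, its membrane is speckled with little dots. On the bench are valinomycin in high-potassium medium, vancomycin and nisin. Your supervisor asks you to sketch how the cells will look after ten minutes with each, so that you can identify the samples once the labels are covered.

Most people draw a diffuse glow for valinomycin and clumps for the wall inhibitors, but that assumes losing the potential releases MurG. Ask two separate questions. Does the protein need the potential to bind? MinD and MreB do, but MurG apparently does not. Then what happens to the domains it occupies? They cluster, probably because MreB gathers some of them, and MurG goes along.

So put large foci in all three sketches, and look elsewhere for the difference. For valinomycin, keep some small dots, which will thin out by thirty minutes. For vancomycin, erase them, probably because lipid II is drawn away from the remaining membrane. For nisin, also shade the cytosol. At the microscope, score those three features separately, skipping cells that have lost phase density.

These sketches are qualitative, and earlier work found MurG unaffected by depolarization, so check your identifications. Use DiSC3(5) together with GFP-MinD for the potential. Then compare GFP-MreB images thirty seconds apart. Unclustered MreB on the membrane keeps moving only with valinomycin among these three drugs.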